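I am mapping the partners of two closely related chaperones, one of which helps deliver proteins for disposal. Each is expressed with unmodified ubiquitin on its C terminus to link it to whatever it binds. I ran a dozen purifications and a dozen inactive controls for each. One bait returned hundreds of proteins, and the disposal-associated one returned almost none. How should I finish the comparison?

Most people would first lengthen the linker or deplete the endogenous chaperone, assuming that the ubiquitin must be fine because it worked on the sister protein. Those changes leave the leading suspect in place. Wild-type ubiquitin can abolish one paralog's signal and spare the other's, probably because chains on lysine 48 route trapped complexes to the proteasome. Your bait's role in disposal strengthens that suspicion.

Put validation on hold and remake both fusions with K48R, including the successful one, so that they remain comparable. Give each a K48R control missing the last two glycines, and include ubiquitin alone. Confirm that conjugate ladders depend on those glycines, then repeat your twelve-versus-twelve denaturing purifications. Score bait-normalized enrichment at a 5% false discovery rate, remove ubiquitin-only hits, and see whether established partners return.

The degradation mechanism has not been measured directly, and your cells may behave differently. You could probe it by blotting old and new fusions after brief proteasome inhibition, alongside untreated cells, although that diagnostic is unvalidated. Revisit geometry if K48R also gives nothing.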